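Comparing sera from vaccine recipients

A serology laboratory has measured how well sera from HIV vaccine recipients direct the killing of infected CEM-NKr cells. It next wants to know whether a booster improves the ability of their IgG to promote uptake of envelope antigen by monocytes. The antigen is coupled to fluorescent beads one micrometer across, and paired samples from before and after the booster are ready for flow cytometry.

Uptake assays can fail when monocytes must enclose whole CEM-NKr cells, probably because those cells are too large. Experience differs between laboratories, so check that line against primary T cells whenever it is to be engulfed.

Here the targets are one-micrometer beads, which monocytes readily ingest, and the standard assay is appropriate. Incubate the beads with IgG, add monocytes, and multiply the percentage of bead-positive cells by their mean fluorescence. Subtract the nonimmune control score and compare the paired samples. The result describes bead uptake and does not establish whole-cell engulfment.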